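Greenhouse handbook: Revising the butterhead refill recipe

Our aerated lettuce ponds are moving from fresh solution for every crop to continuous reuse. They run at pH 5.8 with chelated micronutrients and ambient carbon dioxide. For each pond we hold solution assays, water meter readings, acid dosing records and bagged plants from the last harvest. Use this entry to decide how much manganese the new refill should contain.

1. Measure manganese in the plants first. Dry, weigh and analyze young leaves, mature leaves and roots separately, then sum dry mass times concentration. Young leaves alone read low. Solution depletion can overstate uptake twofold or more, even with chelate at this pH.
2. Choose a target whole-plant concentration, guided by your healthy plants. If the tissue is unusable, postpone any increase. Depletion gives only an upper bound, and the missing share varies too much for a standard correction.
3. Multiply the target in mg/g by dry mass produced per liter transpired, about 3 g/L here. This matches supply to growth. A target of 0.05 mg/g gives a refill of 0.15 mg/L.
4. Check recovery as (plant content + final concentration × final volume) / measured inputs, including acid additions. If other nutrients reach 90 to 110% and manganese falls short, log the difference as unaccounted for.
5. Raise manganese only when tissue results show a need, because plants can be sufficient with none detectable in the pond at harvest.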